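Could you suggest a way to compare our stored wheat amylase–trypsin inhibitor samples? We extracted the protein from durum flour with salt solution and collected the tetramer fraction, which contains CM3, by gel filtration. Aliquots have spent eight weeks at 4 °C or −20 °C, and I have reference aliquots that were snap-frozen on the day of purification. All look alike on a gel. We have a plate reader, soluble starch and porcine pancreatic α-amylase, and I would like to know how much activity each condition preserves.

Use an ordinary α-amylase inhibition assay. That choice becomes doubtful with single recombinant subunits, which can lack both amylase and trypsin inhibition even when fresh. For CM3 made in human cells, α-glucosidase is the better-supported target. Your protein came from flour as the native tetramer, so you have no reason to change enzymes.

1. Spin down each sample, measure the soluble protein and note any loss to precipitation. Make dilution series of the reference and both stored samples in the same buffer.
2. Dilute the amylase in 20 mM sodium phosphate, pH 6.9, with 6.7 mM sodium chloride. Choose an amount that releases sugar linearly for at least ten minutes.
3. Mix 50 µL of enzyme with 50 µL of inhibitor in a tube and preincubate for 30 minutes at 37 °C. Include matched buffer as the uninhibited control, acarbose as a positive control and a no-enzyme blank for each dilution.
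4. Add 100 µL of 1% soluble starch and incubate for exactly ten minutes.
5. Stop with 200 µL of dinitrosalicylic acid reagent and heat in boiling water for ten minutes. Cool, dilute all tubes equally and read at 540 nm.
6. Subtract the blanks and calculate inhibition as 1 − (signal with inhibitor / signal with buffer).
7. Fit the concentration giving 50% inhibition, the IC50, for each sample. Percent activity remaining is 100 × IC50(reference) / IC50(stored).

Run the reference first to find a range that brackets 50% inhibition. Then assay all three samples together in triplicate with one enzyme dilution, because the apparent IC50 can shift with the amount of enzyme and the preincubation time. State in your report that the baseline was snap-frozen material, and favor the condition that best preserves both potency and soluble protein.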